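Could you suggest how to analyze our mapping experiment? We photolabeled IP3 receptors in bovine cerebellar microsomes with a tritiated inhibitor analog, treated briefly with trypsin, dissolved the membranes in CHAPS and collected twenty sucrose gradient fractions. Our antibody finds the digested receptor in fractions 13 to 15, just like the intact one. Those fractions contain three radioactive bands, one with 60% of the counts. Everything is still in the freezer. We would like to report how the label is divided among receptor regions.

Bands like yours arise through two selections. Trypsin decides where the chain breaks, and the gradient then delivers only the pieces that stay together in detergent. A heavily labeled domain could have come loose and remained near the top. At constant shape and density, sedimentation follows mass to the two-thirds power, so losing a tenth of the mass would move your peak only about one fraction. Your antibody follows only pieces carrying its epitope.

1. Prepare matched gradients of undigested receptor and of digests labeled with and without excess unlabeled inhibitor.
2. Run all twenty fractions and the pellet on gels, detecting tritium and protein. Start with your frozen samples.
3. Identify every competable band by mass spectrometry or N-terminal sequencing. This matters most in the upper fractions, where receptor pieces can mingle with other proteins that also bind the inhibitor specifically.
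4. Measure each fragment wherever it lies. Its specific labeling per unit protein is label/stain without competitor minus label/stain with competitor.
5. For shares, instead sum each fragment's competable counts over the gradient, correcting for the proportion loaded, and divide by the receptor total. If released regions hold a fraction f, multiply peak-only shares by (1 − f). Were f one third, your 60% would become 40%. Until you know f, write "of label recovered in the peak."
6. Compare the total with label in undigested receptor. Also label and digest purified receptor and load it directly on a gel. Labeled bands missing from your peak suggest shedding, although purification can change labeling and cleavage.
7. Map labeled and unlabeled fragments together, grouping precursors with products. Unlabeled overlaps narrow the region, but ends inferred from mobility are approximate.

Evidence for such shedding is thin, so let these checks decide whether it happens here. Your final shares will also reflect crosslinking efficiency and will not give affinity or site number.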